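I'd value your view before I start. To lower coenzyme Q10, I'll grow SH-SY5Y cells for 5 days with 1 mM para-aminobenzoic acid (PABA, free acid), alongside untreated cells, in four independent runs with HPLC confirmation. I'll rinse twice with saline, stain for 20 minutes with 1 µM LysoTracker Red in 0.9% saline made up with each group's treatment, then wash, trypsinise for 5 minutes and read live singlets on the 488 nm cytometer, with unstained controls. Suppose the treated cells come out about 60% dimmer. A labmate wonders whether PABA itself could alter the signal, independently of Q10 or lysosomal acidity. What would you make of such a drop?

Let's imagine we report that Q10 loss makes lysosomes less acidic, and we turn out to be wrong. HPLC confirmed depletion, the unstained cells looked normal, and we counted only live singlets. What could all of those miss? None of them checks whether the two groups had the same opportunity to load dye.

Could PABA interfere optically? It absorbs in the ultraviolet, well away from 488 nm and the dye's red emission. Collisional quenching at 1 mM would be a few percent at most, and we wash before reading, so that won't give us 60%.

Now let's look at the staining solution. Culture medium buffers 1 mM PABA easily, but saline has essentially no buffering capacity. With a carboxyl pKa near 4.9, the free acid gives roughly 0.1 mM hydrogen ions, or about pH 4. Plain saline sits around pH 5.5–6, and cells and traces of medium readily nudge it higher. The treated solution holds a millimolar reserve of acid, and our two rinses have removed most of the buffer that could neutralise it.

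LysoTracker is a weak base that crosses membranes in its neutral form. Lowering the outside pH by around two units cuts that fraction roughly a hundredfold, and leaves the bath as acidic as a lysosome. Uptake needn't fall proportionally, but a 60% loss is easily within reach. Twenty minutes in acid may also acidify the cytosol and stress the cells.

So we should expect dimmer treated cells even with normal lysosomes, and we couldn't attribute this drop to Q10. Your labmate is right to suspect PABA, most likely through the pH of the stain. Let's stain both groups in the same PABA-free, HEPES-buffered saline at pH 7.4, since Q10 won't recover in 20 minutes. We can confirm the artefact by giving untreated cells PABA only during staining, with and without buffering. A drop that survives matched pH would merit Q10 rescue and a ratiometric lysosomal pH measurement.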